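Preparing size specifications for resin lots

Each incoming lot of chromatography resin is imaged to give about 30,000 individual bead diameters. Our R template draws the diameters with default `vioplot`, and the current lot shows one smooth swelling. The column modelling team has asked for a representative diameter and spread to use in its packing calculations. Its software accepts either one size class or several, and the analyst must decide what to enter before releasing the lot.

1. Leave the number of classes open at first. Default `vioplot` can fuse equal classes about two and a half within-class standard deviations apart, even with this many beads. The "representative" diameter could then fall in the valley between them.

2. Run `diptest::dip.test(d)` on unrounded diameters. It does not depend on plot smoothing, so a small p-value outweighs the single swelling.

3. Compare `DataVisualizations::MDplot` with a fine histogram to locate any peaks. Disregard minor ripples, which MDplot can exaggerate. Do not substitute a textbook bandwidth calculation, because implementations differ.

4. If two peaks are supported, give the modellers both classes and the raw diameters. One mean and spread would have them pack the wrong distribution.

5. Otherwise, simulate lots of this size with one class and with two classes 2 to 3 standard deviations apart, testing about 100 per setting. Detection limits are approximate and worsen for unequal classes.

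6. For a negative result, enter one class and record "no evidence of multimodality", the functions and the detectable gap, since closer classes remain possible.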